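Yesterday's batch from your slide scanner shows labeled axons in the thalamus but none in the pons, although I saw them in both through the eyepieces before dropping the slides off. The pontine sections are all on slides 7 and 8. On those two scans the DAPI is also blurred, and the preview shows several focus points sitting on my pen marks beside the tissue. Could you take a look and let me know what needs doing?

Slides 7 and 8 need rescanning. From your description, the scanner almost certainly focused on the pen marks, leaving the tissue out of focus. That blurs DAPI and can make thin axons disappear entirely. Since you saw them through the eyepieces, there should be no need to restain.

For the rescan, we should do the following:

- Clean the coverslips, removing any surface ink with a little 70% ethanol while avoiding the sealant. If the marks are underneath, just draw the scan regions to exclude them.
- Move every focus point onto tissue, with about five to ten per section, and focus on DAPI.
- Test one pontine section where you saw axons, keeping yesterday's exposures so it stays comparable with the thalamus.
- Run both slides once the nuclei are sharp and the fibers are visible.

If DAPI is sharp but the axons are still missing, they may lie at another depth, so the next step is a z-stack through the section at about 2 micron spacing. Failing that, we should recheck through the eyepieces for fading.

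Please keep the slides dark at 4°C and bring them back with a note of which section had the clearest axons. Check the DAPI on the other scans too, so any soft ones can go in the same run.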